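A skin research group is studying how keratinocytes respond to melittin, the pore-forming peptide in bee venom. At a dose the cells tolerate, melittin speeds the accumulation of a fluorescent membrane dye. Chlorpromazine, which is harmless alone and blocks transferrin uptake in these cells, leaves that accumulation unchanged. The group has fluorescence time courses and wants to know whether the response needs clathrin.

Start with what produces the light:

Fluorescence gain = ordinary endocytosis + injury-related entry.

The second term covers leakage and uptake during repair. Two agents tolerated separately can injure cells together, so a drug may shrink the first term while enlarging the second. The sum then hides real inhibition. The transferrin test lacks melittin and cannot reveal this.

It follows that injury must be measured in the combination. Run vehicle, drug, melittin and both at several melittin doses, reaching well below the present one. During uptake, divide propidium iodide-positive cells by total cells. Keep doses where uptake is stimulated, that fraction stays under about 5%, and the drug adds no damage. If none qualifies, change inhibitors.

Next, divide each trace by its starting value, then by the equivalent trace without melittin, pairing the combination with drug alone. Compare areas under the curves within each experiment, and confirm with unrelated inhibitors checked for damage too.

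Evidence for this interaction is limited to pneumolysin in glia, and its mechanism is unproven. The counts will show whether keratinocytes are affected.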